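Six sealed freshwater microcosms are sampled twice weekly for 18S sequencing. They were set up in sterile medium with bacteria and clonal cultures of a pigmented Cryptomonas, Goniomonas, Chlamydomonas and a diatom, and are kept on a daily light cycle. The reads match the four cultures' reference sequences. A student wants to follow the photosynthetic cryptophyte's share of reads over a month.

Reads under a genus name pool all the cells assigned to it. In lakes, that pool can apparently include abundant cryptophytes without chloroplasts, even after CRY1 and Goniomonas are excluded, so the curve must come from cells scored for plastids.

Here, every eukaryote descends from a known culture. The only source of Cryptomonas reads is a pigmented clone, so the hidden term is zero and taxonomic filtering works. Leave Goniomonas out of the numerator, divide Cryptomonas reads by all 18S reads, and plot that relative abundance for each microcosm.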